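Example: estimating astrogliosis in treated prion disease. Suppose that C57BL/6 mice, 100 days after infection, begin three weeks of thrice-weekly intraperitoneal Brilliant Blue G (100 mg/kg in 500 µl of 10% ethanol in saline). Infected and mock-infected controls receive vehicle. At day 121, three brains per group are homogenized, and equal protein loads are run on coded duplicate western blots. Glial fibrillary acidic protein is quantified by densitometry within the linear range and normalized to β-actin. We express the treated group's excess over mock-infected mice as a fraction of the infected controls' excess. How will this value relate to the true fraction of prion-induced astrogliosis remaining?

I'll start with the drug, because Brilliant Blue G is Coomassie G-250, the Bradford dye, and only the treated brains contain it. Could it distort the measurement? Any that reaches the brain is diluted heavily during homogenization and again in the protein assay, so it should add little absorbance. Even a modest loading error would affect glial fibrillary acidic protein (GFAP) and actin together and cancel in their ratio. The dye binds noncovalently, so heating in SDS should release it to run near the front, well away from either band. That leaves little opportunity to mask epitopes or add fluorescence.

Next I consider the vehicle. Each injection contains about 40 mg of ethanol, roughly 1.6 g/kg for a 25 g mouse. That is briefly intoxicating, and heavy ethanol exposure can raise GFAP. However, all three groups receive it, so an additive effect disappears on subtracting the mock value. To mislead, it would have to interact strongly with the dye or the disease, and I expect nine spaced doses to do little beside the severalfold GFAP rise typical of advanced prion infection.

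Finally, I ask what homogenization does. It pools the regions and mixes actin from reactive glia with actin from everything else. Gliosis and neuronal loss could shift that denominator, but whole-brain actin should change little compared with GFAP. Pooling also means that I am measuring overall astrocytic reaction, without separating cell number from hypertrophy.

I therefore expect the value to approximate the true fraction of astrogliosis remaining, as reflected by GFAP, with no substantial bias in either direction. If mock, infected and treated ratios were 1, 5 and 3, the result would be 0.5, meaning about half the excess seen in infected controls at day 121. Three brains per group make that a rough estimate, but the calculation is sound.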